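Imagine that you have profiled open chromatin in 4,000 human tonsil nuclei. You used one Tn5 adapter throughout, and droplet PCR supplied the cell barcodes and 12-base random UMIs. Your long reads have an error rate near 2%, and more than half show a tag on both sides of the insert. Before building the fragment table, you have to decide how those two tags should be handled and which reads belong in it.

How often should the two UMIs agree? If you assume separate priming events, you will say once in 17 million reads, and you will call every match an artifact. That decision would throw away around half your usable data. You should actually expect most pairs to agree.

Think about one strand. Its two adapters are complementary, so they can pair, and an untagged 3′ end can extend across the strand's own barcode and UMI. This mechanism is an inference, but you can check that matched reads have varied UMIs and a single copy of the insert.

To find them, reverse-complement one tag, reconcile the cell barcodes, and put irreconcilable pairs aside. Don't demand identical UMIs, because only 0.98^24, about 62%, of true copies will be read identically. Draw a histogram of edit distances instead. Look for a tall peak at zero and a low hump around seven or eight, and cut between them where few within-cell shuffled pairs pass.

Only the matched UMIs may correct each other. Keep matched, unmatched and singly tagged reads, and collapse them by cell and insertion coordinates.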